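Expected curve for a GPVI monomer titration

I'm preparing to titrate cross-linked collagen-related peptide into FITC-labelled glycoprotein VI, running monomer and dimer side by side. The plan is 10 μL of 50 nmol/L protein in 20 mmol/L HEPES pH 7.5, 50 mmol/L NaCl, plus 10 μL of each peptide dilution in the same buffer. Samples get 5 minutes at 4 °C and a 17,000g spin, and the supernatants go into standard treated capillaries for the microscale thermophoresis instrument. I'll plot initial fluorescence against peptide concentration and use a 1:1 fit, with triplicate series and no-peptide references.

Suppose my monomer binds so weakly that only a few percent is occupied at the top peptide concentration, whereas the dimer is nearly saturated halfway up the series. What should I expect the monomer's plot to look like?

Picture one of your monomers after mixing. It is at 25 nmol/L in unchanged buffer, so its fluorescein sees essentially the same pH in every tube. During five cold minutes it occasionally meets peptide and quickly lets go. It stays dissolved through the spin, warms in the capillary and is almost certainly free when read, before thermophoretic heating begins.

Could it be lost along the way? Without detergent, some protein may stick to plastic or glass, but similar loss in every tube only lowers the whole plot. To mimic binding, the loss must grow with peptide concentration. Large cross-linked peptide could carry bound GPVI into the pellet or onto a wall, but with only a few percent bound, that should remove only a few percent. A substantial fall would need a separate, nonspecific peptide effect, which nothing you describe points to. The dimer is more exposed to this because most of it binds.

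Expect an essentially flat monomer plot near the no-peptide value, with at most a slight drift at the highest concentrations and no plateau. For illustration, 3% occupancy with a 30% fluorescence change at saturation gives about a 1% signal, probably within pipetting scatter. A 1:1 fit will not give a meaningful Kd, so report binding as too weak to quantify over this range. The dimer should show a transition and plateau if binding changes its signal. If the monomer unexpectedly falls substantially, denature the high-peptide and no-peptide supernatants in SDS and reread them, since a persisting difference indicates lost protein.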